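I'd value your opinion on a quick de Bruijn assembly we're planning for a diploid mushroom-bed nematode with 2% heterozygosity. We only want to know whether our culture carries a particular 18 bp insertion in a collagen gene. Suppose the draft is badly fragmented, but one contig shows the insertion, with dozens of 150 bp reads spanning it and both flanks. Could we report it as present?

Your assembler will be squeezing two differing chromosome sets into one sequence, and failure at that task can distort content as well as continuity. Such drafts can become about 50% too long, probably because alleles come out separately, and they lose real sequence too. Yours may well do both.

Those faults mislead when a claim depends on how many copies appear, or on something being absent. You are asking only about presence, and individual reads would contain the whole insertion in its context. Neither redundant contigs nor gaps elsewhere could undo that. Report it as present, with no need to reassemble.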